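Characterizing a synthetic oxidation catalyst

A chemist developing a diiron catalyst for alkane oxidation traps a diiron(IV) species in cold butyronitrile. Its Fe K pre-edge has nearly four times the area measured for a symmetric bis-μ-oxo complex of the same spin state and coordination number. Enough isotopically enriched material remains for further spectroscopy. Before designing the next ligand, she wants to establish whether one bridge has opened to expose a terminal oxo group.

Even this well-matched reference cannot settle the question, because it does not control for bond asymmetry. When both bridging oxygens draw close to one iron, 3d–4p mixing grows, and the calculated area can roughly quadruple with the ring intact. The measurement establishes a strongly noncentrosymmetric site, which either topology can supply.

Spend the remaining material on two measurements. EXAFS gives the metal separation, typically 2.8–3.0 Å for closed cores and 3.2 Å upward for open ones. Mössbauer spectroscopy tests iron equivalence, since an intense closed core should have widely separated isomer shifts. A lone narrow doublet disfavors that structure, although a pair does not establish it.

Interpret both against optimized symmetric, asymmetric and open models with different terminal protonation and hydrogen bonding. Simulate the doublets from computed shifts and the observed quadrupole splitting, and require the same model to reproduce pre-edge shape, energy and area. Opening is supported when high intensity accompanies distant, similar irons. These guide values come from limited enzyme calculations and must be recomputed for the catalyst's ligands and spin state.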